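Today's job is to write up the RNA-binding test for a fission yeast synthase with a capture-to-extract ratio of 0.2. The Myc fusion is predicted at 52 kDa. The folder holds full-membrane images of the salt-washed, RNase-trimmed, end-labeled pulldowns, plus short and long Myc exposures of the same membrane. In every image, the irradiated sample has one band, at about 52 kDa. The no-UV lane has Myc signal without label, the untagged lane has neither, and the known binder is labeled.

With a hit this weak, reading only the expected mass can mislead when the label sits on a minor form running elsewhere. That would mean matching the stray label to a tag band, scoring it separately and excluding cleavage after lysis. Here the whole membrane shows a single radioactive band, and even the long Myc exposure shows a single species in the same place. There is no second form to account for, so the ordinary reading applies.

I will box the 52 kDa band, subtract local background from its radioactivity and divide by the Myc signal from an unsaturated exposure. I will treat the no-UV lane identically and show the untagged lane alongside. The known binder tells me that the labeling worked, although I won't turn the comparison into relative affinity, because crosslinking and labeling efficiencies vary between proteins.

My write-up will say that the synthase gives UV-dependent, tag-dependent label at its expected size, supporting direct RNA binding. Its poor capture could reflect low affinity, inefficient crosslinking or a preference for RNA without poly(A) tails. I can make the figure from these files.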